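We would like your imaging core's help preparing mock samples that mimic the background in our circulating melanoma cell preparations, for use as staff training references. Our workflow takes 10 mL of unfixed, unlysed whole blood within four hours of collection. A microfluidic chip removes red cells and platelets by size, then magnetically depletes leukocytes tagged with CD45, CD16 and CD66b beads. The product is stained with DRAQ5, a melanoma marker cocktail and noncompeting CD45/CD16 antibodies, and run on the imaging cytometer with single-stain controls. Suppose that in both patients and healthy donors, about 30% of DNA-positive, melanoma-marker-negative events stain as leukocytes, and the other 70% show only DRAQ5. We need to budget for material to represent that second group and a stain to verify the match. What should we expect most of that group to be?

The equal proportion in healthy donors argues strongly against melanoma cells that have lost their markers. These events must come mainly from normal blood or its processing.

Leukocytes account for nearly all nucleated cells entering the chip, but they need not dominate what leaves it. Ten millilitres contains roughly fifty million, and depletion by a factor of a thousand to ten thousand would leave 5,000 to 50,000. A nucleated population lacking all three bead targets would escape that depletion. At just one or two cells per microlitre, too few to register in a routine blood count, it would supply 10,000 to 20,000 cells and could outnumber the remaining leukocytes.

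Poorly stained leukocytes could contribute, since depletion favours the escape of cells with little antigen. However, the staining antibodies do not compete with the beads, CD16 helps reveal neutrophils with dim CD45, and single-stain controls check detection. What could lack all three targets altogether? Late erythroblasts do, and so does any nucleus that has lost its surrounding cell. Both could be retained by size and ignored by the magnet. Ten thousand free nuclei would amount to just 0.02% of the nucleated input, so fresh blood and gentle handling cannot exclude them.

The arithmetic allows either to dominate, and the choice rests on what has been measured experimentally in such preparations. Bare nuclei usually lead, making up around two thirds of events without tumour or leukocyte markers, while erythroblasts are a smaller share. This is a provisional figure with little data behind it, and the origin of the nuclei is unresolved.

The budget should go chiefly to nuclei isolated from donor cells and to fluorescent concanavalin A, a lectin used to mark the exposed nuclear envelope. Because intact surfaces also bind it, it needs titrating on both cells and nuclei. One donor product, stained with the lectin and glycophorin A and inspected in brightfield for missing cytoplasm, would check the proportions. Until then, the group should be described as probably mostly bare nuclei.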